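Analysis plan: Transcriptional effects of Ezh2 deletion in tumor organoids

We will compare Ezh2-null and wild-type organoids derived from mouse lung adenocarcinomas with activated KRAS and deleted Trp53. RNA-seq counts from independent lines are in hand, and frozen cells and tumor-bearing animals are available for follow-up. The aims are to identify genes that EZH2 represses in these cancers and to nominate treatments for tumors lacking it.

Predictions will be matched to culture format, because the format changes which genes respond. Hox activation is the customary positive control, but in this model it occurs in monolayers and is absent from organoids and tumors. Null organoids keep residual H3K27me3 at promoters of master regulators, including Hox, Sox and Nkx genes. Requiring Hox induction could therefore make us discard sound knockouts.

1. We will expect silent Hox clusters in organoids of both genotypes, with responses among lung-lineage genes, including a rise in Foxp2.

2. Where possible, we will also profile monolayers and freshly sorted tumor cells, measuring cell cycle state throughout. Each system will receive its own null versus wild-type contrast, since opposing effects can cancel when pooled.

3. We will examine absolute Hox counts before filtering. Silent genes will be listed as unexpressed, and their fold changes will not be interpreted.

4. Knockout status will rest on EZH2 protein and global H3K27me3.

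5. We will map H3K27me3 in the organoids. Candidates must rise in both organoids and sorted tumors, with log fold change above 0.5 and FDR below 0.05, and have a peak that vanishes or drops at least twofold. Differential expression alone is insufficient, as most changed genes may show no such loss.

6. We will restore wild-type or catalytically inactive EZH2. Only the active enzyme should repress a methylation-dependent target.

7. Drug hypotheses will be tested in 3D and in vivo, since monolayers may miss effects such as greater BET inhibitor sensitivity. Exposure times will be matched across cultures.

The Hox expectation rests on one mouse model, and medium may contribute alongside geometry. Maintenance of the mark by EZH1 in slowly dividing cells is plausible but unproven. We will recheck expression and chromatin before extending the prediction to other tissues, Eed or Suz12 deletion, or EZH2 inhibitors.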